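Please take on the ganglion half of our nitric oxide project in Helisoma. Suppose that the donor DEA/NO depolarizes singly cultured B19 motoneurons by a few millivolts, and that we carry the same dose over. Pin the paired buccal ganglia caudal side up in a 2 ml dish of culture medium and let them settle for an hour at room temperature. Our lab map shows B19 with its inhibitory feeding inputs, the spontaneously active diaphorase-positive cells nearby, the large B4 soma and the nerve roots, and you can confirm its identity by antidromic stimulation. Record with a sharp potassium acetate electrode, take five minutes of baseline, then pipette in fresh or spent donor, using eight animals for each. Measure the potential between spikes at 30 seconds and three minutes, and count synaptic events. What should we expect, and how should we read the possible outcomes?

An isolated B19 has no neighbors supplying nitric oxide, whereas mine will sit for an hour beside spontaneously active cells that probably make it. If their output already occupies most of the available guanylyl cyclase, or has fully shifted the downstream channels, extra donor will have little left to do. I could then see no depolarization precisely because the pathway is already working. Diaphorase staining does not tell me how much is released, so this is a plausible risk of uncertain size, but raising the dose would not resolve it.

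Donor exhaustion worries me less, since DEA/NO releases over many minutes at room temperature and should cover both readings. Tissue will consume some nitric oxide, but the gas crosses the sheath readily and B19 lies near the surface. Spent donor controls for breakdown products and pipetting, while antidromic stimulation settles identity.

The feeding network could also obscure a few millivolts if the donor recruits inhibition. My event counts should expose much of that, and acetate avoids loading the cell with chloride and reversing those inputs. Depolarization with unchanged input would be consistent with the direct effect in culture, whereas hyperpolarization with more inhibitory events would suggest a circuit effect. A flat trace is the outcome that the present design cannot explain, and I would not be surprised to get one.

I will keep the dose and recording schedule, and add matching fresh and spent groups with the synthase inhibitor L-NAME, starting at 1 mM, present from the settling hour onward. A more negative baseline together with a larger donor response would support masking by endogenous nitric oxide. Similar responses with and without inhibitor would argue against it. If neither condition responds, I will report no detectable effect at this bath dose, without concluding that B19 is insensitive in the ganglion.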